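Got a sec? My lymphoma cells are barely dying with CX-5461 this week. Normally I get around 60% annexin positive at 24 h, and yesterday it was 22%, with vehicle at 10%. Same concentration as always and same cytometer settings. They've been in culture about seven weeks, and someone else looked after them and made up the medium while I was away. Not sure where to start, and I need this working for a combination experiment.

My best bet is the medium, since slower-growing or overgrown cells often respond less to CX-5461. Ask what went into it, especially glutamine, serum and any mercaptoethanol, and how dense they got. Next comes drift over seven weeks, including p53 loss, then deteriorated drug.

Thaw an early vial now, and give your current cells two or three passages in fresh medium. Then compare both in log phase with old and fresh CX-5461, dissolved in 50 mM sodium phosphate at pH 4.5. Include 10 µM nutlin if they're p53 wild type.

Recovery in fresh medium implicates culture conditions, while killing only with fresh drug implicates the stock. If only the thawed cells respond, especially to nutlin, discard the old culture. I'd use the thaw for your combination regardless.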